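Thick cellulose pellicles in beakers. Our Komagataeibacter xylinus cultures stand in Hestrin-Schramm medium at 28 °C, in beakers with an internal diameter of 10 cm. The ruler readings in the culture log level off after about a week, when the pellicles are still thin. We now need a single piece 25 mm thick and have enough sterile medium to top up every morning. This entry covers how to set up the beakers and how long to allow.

Anchor the pellicle before you feed it. Even 1 mm of medium daily can submerge a floating pellicle, and replacements then form above it, leaving unbonded sheets.

1. Sterilise woven stainless steel mesh with an aperture near 1 mm, because cellulose must grow into the openings. It does not attach at about 0.2 mm, and at 2 mm it grips so hard that harvest losses rise. These sizes are qualitative guides, so try neighbouring ones if conditions change.
2. Hang the mesh rigidly and level from the rim. Add inoculated medium until the meniscus meets it, so that the first pellicle forms within the weave.
3. Once that pellicle forms, feed about 1 mm daily from above, leaving the mesh in place. Millilitres equal 0.1 times the area in square centimetres, or 7.9 mL here.
4. Measure daily, and allow about a month of feeding, since growth runs slightly under 1 mm per day. If liquid gaps appear, check attachment before reducing the feed.
5. Peel, wash and cut vertically to check cohesion. Bonded layers are normal, but sliding sheets mean failure.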